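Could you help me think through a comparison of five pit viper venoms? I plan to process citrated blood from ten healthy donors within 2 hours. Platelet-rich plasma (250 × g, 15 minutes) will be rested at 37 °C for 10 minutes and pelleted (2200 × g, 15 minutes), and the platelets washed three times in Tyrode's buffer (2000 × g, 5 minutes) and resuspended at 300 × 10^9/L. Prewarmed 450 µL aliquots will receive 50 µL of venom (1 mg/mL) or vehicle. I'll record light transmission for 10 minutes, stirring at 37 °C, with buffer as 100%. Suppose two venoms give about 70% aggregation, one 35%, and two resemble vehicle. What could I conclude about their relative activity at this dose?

Your platelets go through four hard spins with no inhibitor mentioned, so I would first consider whether they could be too activated or damaged to respond. To explain the two negative results, that damage would have to be severe, yet aliquots of the same preparation reach 70% with other venoms. Washing could still blunt a weak response, particularly one that depends on ADP, so the loss need not cancel exactly. It is unlikely to create gaps this wide, though.

The optical comparison is sound. Buffer is the right 100% reference for washed platelets, and vehicle matches the 10% dilution. Venom could also raise transmission by lysing platelets, but mimicking 70% aggregation would take extensive lysis. Visible clumps and the usual oscillating trace would make that unlikely.

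Washing also removes plasma fibrinogen, von Willebrand factor and prothrombin, which some venom components need. Strong direct activators can work with fibrinogen released by the platelets themselves, so this limits how far the result extends without undermining the comparison.

You could conclude that, at 100 µg/mL final concentration, two venoms strongly aggregate washed human platelets, one has intermediate activity, and two have no detectable aggregating activity. The top two may both be at the assay's ceiling, so they need not be equally potent, and 35% does not mean half the potency. The two negative venoms could still act in plasma or inhibit aggregation, which this assay does not test.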